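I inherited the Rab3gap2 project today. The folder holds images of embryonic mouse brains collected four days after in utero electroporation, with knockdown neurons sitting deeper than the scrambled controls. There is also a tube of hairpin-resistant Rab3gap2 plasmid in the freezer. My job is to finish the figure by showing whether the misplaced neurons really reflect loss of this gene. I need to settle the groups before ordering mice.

What does this protein need in order to work? It is the noncatalytic half of a complex with RAB3GAP1. I was about to assume that endogenous RAB3GAP1 would be enough because we never knocked it down, but there may be little free to bind what I add. If the freezer plasmid failed alone, I could not distinguish an off-target hairpin from unpaired protein.

So I need a Rab3gap1 plasmid with the same promoter. My groups will be scrambled control, then hairpin plus each of empty vector, Rab3gap2, Rab3gap1, and the two together. I will also try the partner and the pair without the hairpin to catch overexpression effects.

Holding the partner constant, I will raise Rab3gap2 in small increments and stop at the first dose giving full rescue. I will count upper cortical plate neurons at four days, testing against both scrambled and knockdown brains. Rescue confined to the pair would argue for specificity.

I only know of this behavior in another complex, so first I will blot for whether RAB3GAP1 increases the soluble share of RAB3GAP2.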